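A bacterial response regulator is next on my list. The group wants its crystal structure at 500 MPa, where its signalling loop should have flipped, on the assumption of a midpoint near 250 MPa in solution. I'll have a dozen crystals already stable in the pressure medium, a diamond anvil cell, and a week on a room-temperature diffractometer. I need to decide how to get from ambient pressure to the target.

The very change we want to see has to happen inside the crystal, among molecules that constrain one another. Getting them all to agree on a new conformation is probably a slow business. If pressure rises too quickly, a blend of flipped and unflipped copies may spoil the long-range order.

So a direct ascent might go blank as the loop moves, and I'd wrongly report that the flipped state can't be reached in this crystal form. I know of this behaviour only in Ras, so I need to check for it. The useful and unobvious fact from Ras is where the time should go: into an overnight incubation well below the transition, before any attempt to cross.

I'll use the first crystal as a scout, logging resolution and cell volume all the way up. The solution midpoint won't locate the threshold, since crystal contacts shift the equilibrium. If the scout arrives intact, I can simply collect. If it fails at the flip, the next crystal stops at around two-thirds of the failure pressure, as a first guess, within the range where volume declines linearly. I'll give it 12–16 hours there, remeasure the pressure, and then raise it to 500 MPa, collecting when the cell holds steady.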